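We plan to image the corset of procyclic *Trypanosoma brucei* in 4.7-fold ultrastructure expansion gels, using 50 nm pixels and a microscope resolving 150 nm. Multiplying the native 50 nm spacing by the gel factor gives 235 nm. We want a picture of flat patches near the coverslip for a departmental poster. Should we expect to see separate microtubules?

You are predicting one material's behaviour from another's, and such estimates err toward the source whenever the two differ. Here they do differ. The corset repeats at about 300 nm, apparently sixfold expanded, probably because of its composition. That would matter if you were setting a narrow frequency filter or reporting native distances.

Your question, though, is only whether the spacing clears your resolution limit. Both 235 and 300 nm exceed 150 nm, and your pixels sample either well. The extra expansion only helps. So yes, expect distinct stripes in those flat patches. Acquire your stacks as planned and project the planes containing the corset.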